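Many preparative steps work best well below their maximum setting. In a liquid-nitrogen mill with a magnetic impactor, raising the rate makes root powder finer only up to a point. Beyond it the powder is coarser, possibly because each stroke is cut short, and grinding longer doesn't make up the difference.

Likewise, when bacteria pass an editing plasmid to recipients, a large donor excess can lower the harvest of edited cells. Unprotected recipients undergo one mating after another and can die. These cases share a rise and fall in output, though for unrelated reasons.

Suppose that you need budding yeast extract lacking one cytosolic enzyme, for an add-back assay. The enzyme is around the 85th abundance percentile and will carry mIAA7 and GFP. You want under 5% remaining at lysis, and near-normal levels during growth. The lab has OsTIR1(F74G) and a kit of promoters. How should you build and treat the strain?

Receptor supply is the dial here, as milling rate and donor number are above, and the strongest promoter will look safest. It could instead leave enzyme in your extract, masking the effect of adding it back. The very strong TDH3 promoter can give both poorer depletion and greater loss during growth than moderate ADH1.

1. Integrate OsTIR1(F74G) under ADH1, which is sufficient.
2. Measure loss during growth against a tagged strain without receptor.
3. Give growing cells 0.5 µM adamantyl-auxin. Expect about 90% depletion at 30 minutes and over 95% at 60.
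4. Confirm the residual level before lysing. If it plateaus above your 5% limit, compare the weak RNR1 promoter before considering more receptor.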